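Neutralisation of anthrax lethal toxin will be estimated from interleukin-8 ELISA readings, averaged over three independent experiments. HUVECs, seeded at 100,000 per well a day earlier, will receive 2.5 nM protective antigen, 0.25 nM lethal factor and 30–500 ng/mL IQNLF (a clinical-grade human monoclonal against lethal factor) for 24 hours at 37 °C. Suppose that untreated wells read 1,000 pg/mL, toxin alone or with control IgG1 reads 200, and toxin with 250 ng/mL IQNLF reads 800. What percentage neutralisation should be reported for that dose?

Your controls define the window: toxin lowers interleukin-8 from 1,000 to 200 pg/mL, so complete protection would restore 800 pg/mL. The antibody restores 600 of that.

The calculation assumes that the rise comes from blocking toxin, so it is worth asking whether the antibody preparation could stimulate secretion itself, for example through endotoxin contamination. To explain the whole effect, it would have to quadruple output from cells whose MAP kinase signalling was still blocked. Even inflating a true 50% neutralisation to your reading would require about a third more secretion. That is unlikely from clinical-grade material at 250 ng/mL. As a rough illustration, even 1 endotoxin unit per milligram would contribute only 0.00025 units per mL, far below what activates HUVECs. The antibody's target is bacterial, and resting HUVECs have little capacity to respond through activating Fc receptors. Your control IgG1 also shows no general antibody effect, although it cannot vouch for the purity of a different preparation. An IQNLF-only well would confirm this directly, but I see no reason to discount the result.

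Real neutralisation is also plausible on the amounts, since 250 ng/mL IgG is about 1.7 nM, nearly a sevenfold molar excess over lethal factor.

Report 75% neutralisation at 250 ng/mL, calculated as 100 × (800 − 200)/(1,000 − 200), and define it as reversal of the toxin's suppression of interleukin-8. The figure of 80% of untreated secretion is a different quantity, because it includes the output that persists with toxin alone.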